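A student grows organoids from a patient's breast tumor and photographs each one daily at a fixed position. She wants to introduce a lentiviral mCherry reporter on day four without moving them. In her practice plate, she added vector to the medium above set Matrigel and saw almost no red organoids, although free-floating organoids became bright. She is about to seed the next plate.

**1. Why should she seed in cold Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels?**
Once set at 37 °C, this composite admits vector from the medium. She can expect roughly nine in ten organoids to become positive, though not every cell.

**2. Shouldn't the remaining Matrigel and alginate's tight mesh block delivery?**
Neither pure Matrigel nor bulk alginate predicts this mixture. That reasoning underestimates yield more than tenfold.

**3. How should she confirm it?**
Evidence covers one organoid type and reporter, so she should pilot hers alongside pure Matrigel, suspension-transduced and vector-free controls.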